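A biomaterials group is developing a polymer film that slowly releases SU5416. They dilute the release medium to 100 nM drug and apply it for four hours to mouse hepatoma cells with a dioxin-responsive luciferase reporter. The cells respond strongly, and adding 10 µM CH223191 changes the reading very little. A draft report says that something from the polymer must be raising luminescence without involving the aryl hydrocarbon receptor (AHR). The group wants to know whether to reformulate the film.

The draft would blame the polymer for a result that the drug alone can explain, and would dismiss AHR without having tested it properly.

**Question 1. What should pure SU5416 do under these conditions?**

It should give nearly the same signal with the antagonist as without it. CH223191 inhibits TCDD, but SU5416 largely escapes it in brief hepatoma reporter assays while still acting through AHR. The hundredfold excess is no guarantee, because that ratio ignores both ligand selectivity and potency. SU5416 binds at low nanomolar concentrations, so this dose may saturate the receptor. Support for the escape is limited and findings vary among labs, so the group should verify it with pure drug, and also test medium from a drug-free film.

**Question 2. How should they find out what the antagonist can block?**

They should begin with a time course and dose-response curve, since a four-hour SU5416 response may have disappeared a day later. Next they should run an antagonist series against fixed SU5416, with 1 nM TCDD in parallel. Then they should run an SU5416 series reaching below its EC50, with and without 10 µM antagonist. Blockade at low doses only points to the antagonist being outcompeted. Little blockade anywhere points to selectivity, provided TCDD is inhibited. Unblocked TCDD calls for troubleshooting.

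The fraction retained is (combination − antagonist alone) / (agonist alone − vehicle). Each group needs roughly 16 × (SD / difference)² independent replicates for 80% power at 5% significance. If the SD equals the difference sought, that means about 16. A smaller experiment should report a confidence interval and avoid claiming zero inhibition.

**Question 3. What would settle the receptor's role?**

They should apply release medium and pure drug to AHR-deficient cells and to wild-type or receptor-restored cells, then confirm with ARNT-deficient cells or competitive binding. A signal that disappears without AHR and returns with it is AHR-dependent. The antagonist result alone gives no reason to reformulate.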